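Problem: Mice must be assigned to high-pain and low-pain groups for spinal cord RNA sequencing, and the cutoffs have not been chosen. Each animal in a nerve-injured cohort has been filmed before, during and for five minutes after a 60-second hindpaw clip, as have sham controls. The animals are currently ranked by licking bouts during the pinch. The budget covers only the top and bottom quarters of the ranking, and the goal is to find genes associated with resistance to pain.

Likely difficulty: The bottom quarter may mix the least and most sensitive mice. Intense responders can shake the paw in place of licking it, so genes associated with severe pain could be labeled protective. No cutoff on licking alone will separate these animals.

Remedy: Rescore before selecting tissue. Mark where each shaking and licking episode begins and ends. For every mouse, tabulate seconds and bouts of shaking during the clip, licking during the clip, and licking in the five minutes afterward.

Treat heavy shaking with licking that persists beyond sham recovery as a high response, regardless of the original rank. Reserve the low-pain group for mice that respond little, show no replacement behavior such as jumping, and remain able to move and reach the paw.

For sorting, (shaking seconds + licking seconds) / observed seconds can summarize the clip period, with overlap counted once. It is unvalidated, so review its components too.

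Check: Displacement rests on limited evidence and may differ after nerve injury. Plot the two behaviors for each mouse, and inspect the timelines of those that licked least.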